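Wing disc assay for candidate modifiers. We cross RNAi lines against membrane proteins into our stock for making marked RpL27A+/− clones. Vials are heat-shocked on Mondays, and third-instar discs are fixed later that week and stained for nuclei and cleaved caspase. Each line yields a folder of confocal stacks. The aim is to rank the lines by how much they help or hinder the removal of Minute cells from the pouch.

1. **Sort larvae by sex before dissecting, and never pool their coverage.** Males have large, clear testes in the posterior fat body. Minute clones occupy much less of the male pouch, and the two distributions may barely overlap. A mixed sample averages pM + (1 − p)F, with p the male fraction and M and F the sex means. Male-rich lines would rank as enhancers and female-rich lines as suppressors.

2. **Give every Monday batch its own same-sex controls.** Coverage drifts between heat shocks even within one sex. To compare males with females, take both from one vial.

3. **Divide loser area by pouch area for each disc.** Rank lines against their matched controls. If older, unsexed siblings fall into two similarly sized clusters, suspect that the lower one is male and confirm with sexed larvae.

4. **Score apoptosis as a second readout.** Record the dying fraction of losers within two cell diameters (about 8 µm) of winners, and in clone centres. Include the basal slices, where dying cells collect. Border death is fairly steady between batches and does not detectably differ by sex.

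5. **Read the two measures together.** Less coverage with unchanged border death suggests a growth difference. Blocking apoptosis can lower border death without raising coverage.

6. **If induction is in doubt, try neutral clones and an autosomal hs-FLP.** Expect no sex gap in neutral clones and a persisting one in Minute clones, which argues against X-linked FLP dosage.

7. **Keep rescue controls sexed too.** The gap survives Xrp1 knockdown and remains, apparently weaker, in Xrp1 heterozygotes.

8. **Report lower male coverage without calling it stronger competition.** The mechanism is unknown and the evidence comes from one laboratory, so measure the gap here. Other tissues may differ, and Myc supercompetition reportedly runs the opposite way.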